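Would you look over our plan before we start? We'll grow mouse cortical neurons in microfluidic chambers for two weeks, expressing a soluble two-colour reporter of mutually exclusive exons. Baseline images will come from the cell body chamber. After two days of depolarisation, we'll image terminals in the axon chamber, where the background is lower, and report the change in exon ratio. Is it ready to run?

Your before and after images come from different parts of the cell. Diffusible signals need not have uniform proportions, so a standing difference in space can masquerade as a change over time.

Fly larval motor terminals show a stronger dominant-exon bias than their somata. This is unexplained and known for just one gene, but if your neurons behave similarly, depolarisation would appear to promote that exon even if it did nothing.

Image both chambers at both times, include untreated cultures, and compare each compartment only with itself. Run a colour-swapped reporter alongside. The geometric mean of the exon ratios from the two constructs calibrates each chamber. Then check untreated cultures for a shift either way: if terminals shift toward the same exon relative to somata with both constructs, it follows the exon, and if they shift toward the same colour, it is an artifact.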